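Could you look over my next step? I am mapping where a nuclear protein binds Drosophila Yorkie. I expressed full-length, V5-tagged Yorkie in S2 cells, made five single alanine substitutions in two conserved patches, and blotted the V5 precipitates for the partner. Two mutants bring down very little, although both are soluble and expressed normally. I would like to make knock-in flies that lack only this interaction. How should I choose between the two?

A precipitate from cells reflects a protein's regulatory state as well as its binding surface. Phosphorylation at S168 keeps Yorkie in the cytoplasm, so a distant substitution that increased it could lose a nuclear partner with every contact intact. Normal expression and solubility would not reveal this, so test it before making flies.

1. Confirm the numbering of S168 in your isoform.
2. Assemble twelve constructs: wild type, S168A, and your five substitutions each with and without S168A.
3. Precipitate them together and blot for V5, partner and phospho-S168, using S168A as the antibody's negative control.
4. Divide the partner and phosphorylation signals by precipitated Yorkie. Compare singles with wild type and doubles with S168A, which may itself bind more.

Choose a mutant that binds poorly on both backgrounds, then check its folding and its binding to another partner, such as Scalloped. One that gains phosphorylation and is rescued by S168A probably disturbs regulation, and partial rescue allows both roles. How often this happens is unknown, so let your blots decide.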